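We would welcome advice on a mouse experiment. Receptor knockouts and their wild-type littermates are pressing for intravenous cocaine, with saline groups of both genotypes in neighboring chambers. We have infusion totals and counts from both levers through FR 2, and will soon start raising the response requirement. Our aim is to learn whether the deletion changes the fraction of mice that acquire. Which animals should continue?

Most people would keep only mice already showing a 2:1 active lever preference. However, indiscriminate pressing pays well at low ratios, so that filter can exaggerate a deficit in whichever genotype discriminates later. Continue all patent mice whose three-session mean infusions exceed the upper 95% confidence limit of their genotype's saline mean for those days, instead of a stock cutoff. Credit those attaining 2:1 over a predefined escalation window as late acquirers, even if consumption drops. This rests on limited rat evidence, so present both the early and final proportions.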